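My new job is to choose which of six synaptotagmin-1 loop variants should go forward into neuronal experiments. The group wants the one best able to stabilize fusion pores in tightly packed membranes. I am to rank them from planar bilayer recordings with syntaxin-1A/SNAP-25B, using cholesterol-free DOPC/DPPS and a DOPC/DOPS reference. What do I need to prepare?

My ranking depends on keeping DPPS. Wild-type synaptotagmin-1 already stabilizes pores with DOPS and largely fails with DPPS, so a DOPS-only screen could pick the wrong variant. Painting is unavailable because DPPS will not dissolve in decane, which is bench knowledge without solubility figures but enough for me to act on. I will suspend each 80:20 mixture in water at 30 mM, add 1 µl of t-SNARE liposomes to 5 µl, and vacuum-dry it on the aperture for 60 minutes. After rehydrating, unplugging and resealing both kinds with plain decane, I will rank the variants by their calcium response on DPPS.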